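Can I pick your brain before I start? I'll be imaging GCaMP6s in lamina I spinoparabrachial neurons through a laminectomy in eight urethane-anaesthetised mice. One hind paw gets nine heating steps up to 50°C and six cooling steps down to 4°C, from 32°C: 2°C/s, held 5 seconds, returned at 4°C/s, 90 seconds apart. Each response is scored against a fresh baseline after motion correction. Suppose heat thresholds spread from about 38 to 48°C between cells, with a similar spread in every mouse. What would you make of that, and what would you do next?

Repeatedly heating one paw makes me think of sensitisation or fatigue, since 50°C can shift later responses. But only the top few steps are noxious, each lasts seconds, and 90 seconds allows substantial recovery. Also, cells imaged together share the same stimulus history, so any drift should mostly move their thresholds together. I can't see it creating a ten-degree spread within every mouse.

So I'd read that as real diversity, with progressive recruitment helping to encode heat intensity. Go ahead as planned. Next I'd plot cumulative recruitment and response amplitude against temperature for each mouse, then ask whether a cell's heat threshold predicts its response to cooling.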